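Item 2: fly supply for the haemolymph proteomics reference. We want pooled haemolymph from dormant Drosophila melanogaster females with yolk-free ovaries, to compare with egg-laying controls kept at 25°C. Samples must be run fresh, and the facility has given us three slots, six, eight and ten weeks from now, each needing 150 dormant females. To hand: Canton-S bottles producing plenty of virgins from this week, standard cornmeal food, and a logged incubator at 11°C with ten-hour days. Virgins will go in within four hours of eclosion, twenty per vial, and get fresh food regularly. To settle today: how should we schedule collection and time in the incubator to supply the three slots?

With virgins plentiful now, the easy schedule is to put them all in the incubator this week and withdraw 150 at each slot. That assumes dormancy holds for as long as the conditions do, and I doubt it will in Canton-S. Reproductive arrest in this species is shallow. Young females at 11°C on short days do arrest, but over prolonged holding they can resume yolk deposition without any warming, and six to ten weeks reaches well into the period where I would expect that risk.

Collection within four hours helps establish arrest, and the incubator log will reveal temperature excursions, but neither prevents spontaneous escape. Fresh food supports survival without keeping ovaries immature. Starting with extra flies would offset deaths, yet the later samples would then come from an increasingly selected minority. The three pools would also differ by up to four weeks in age and cold exposure, which is undesirable for a single reference proteome.

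Since samples must be fresh, harvesting early and freezing is unavailable. What I can move is the date the flies go in. About three weeks in the cold should be long enough to establish dormancy and comfortably short of the period that worries me. Counting back gives collections in weeks three, five and seven. The present bottles will be tired by then, but at 25°C fresh ones produce adults in about ten days, so there is time.

Even at three weeks, some females may contain yolk, and I cannot tell reliably from outside. I would therefore collect about 300 per cohort, or fifteen vials, and dissect twenty a few days before each slot. If essentially all are yolk-free, I would pool directly. Otherwise, I would bleed small groups, inspect their ovaries and pool only the groups that qualify, bleeding individually if yolk is common.

The schedule to minute is three separate cohorts, entering the incubator in weeks three, five and seven for harvest in weeks six, eight and ten, with fresh bottles set up about twelve days before each collection.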